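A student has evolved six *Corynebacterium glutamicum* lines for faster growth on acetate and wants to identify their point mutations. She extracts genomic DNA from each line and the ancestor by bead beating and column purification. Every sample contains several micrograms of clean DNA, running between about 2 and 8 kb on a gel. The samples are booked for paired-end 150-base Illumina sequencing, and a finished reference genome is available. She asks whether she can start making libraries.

Extracted DNA only needs to be long enough for the library that will be made from it, so a gel must be judged against the intended sequencing method.

**Question 1. When would fragments of this size call for a different extraction?**

They would be inadequate for a long-read library needing DNA of about 20 kb. Beads break DNA while opening this species' tough envelope, and detergents alone can fail to open it at all. In that case, one could use Zymolyase in a mixed-detergent buffer with DTT, at 50°C for 30 minutes and then 37°C for 3 hours. The bacterium has no yeast glucan, but the preparation also carries protease, which is a plausible though unproven reason for its effect.

**Question 2. Which fact settles the student's decision?**

She is using 150-base paired-end reads. Such libraries usually have inserts of a few hundred base pairs, so even her 2 kb molecules will be broken further during preparation. Bead beating has removed no length that she needs. Extracting again would cost time without improving her ability to detect point mutations, and she should use the DNA she has.

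**Question 3. How should she proceed?**

She should follow the ordinary resequencing workflow.

1. Confirm each concentration by fluorometry and dilute to the library kit's specified input.
2. Fragment the DNA and add indexed adapters according to the kit instructions.
3. Check library sizes and concentrations, then pool and sequence them.
4. Trim adapters, align the reads to the reference and confirm adequate coverage across the genome.
5. Call variants in all seven samples, and set aside those already present in the ancestor.
6. Confirm the interesting mutations by PCR and Sanger sequencing, for which the same extracts are also suitable.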